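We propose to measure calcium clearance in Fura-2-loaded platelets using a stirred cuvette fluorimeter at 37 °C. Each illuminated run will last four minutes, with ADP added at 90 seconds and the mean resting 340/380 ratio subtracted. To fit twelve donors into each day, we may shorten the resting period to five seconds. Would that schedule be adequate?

The proposed saving assumes that a built-in reference holds its relationship to the signal for the whole run. When such a reference shifts separately, the shift is mistaken for an effect. The shaded side of a mouse ear is an example: it loses deep pigment, inexplicably, while the other side receives ultraviolet light, exaggerating the contrast.

Your internal reference is the 380 nm reading. If the resting ratio creeps upward, clearance will seem sluggish, and if downward, brisk. Five seconds would reveal neither.

Fura-2's two signals can decay at different rates in imaging, and your fluorimeter needs checking for the same behaviour. Please budget for the full 90 seconds, with around 50 readings. Fit an exponential to that stretch only, since late readings often retain elevated calcium. Extrapolate it, normalise it to its starting value, and divide the trace by it before measuring clearance. A buffer-only run should then stay level. Shorten the schedule only if projected drift proves negligible beside your weakest response.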